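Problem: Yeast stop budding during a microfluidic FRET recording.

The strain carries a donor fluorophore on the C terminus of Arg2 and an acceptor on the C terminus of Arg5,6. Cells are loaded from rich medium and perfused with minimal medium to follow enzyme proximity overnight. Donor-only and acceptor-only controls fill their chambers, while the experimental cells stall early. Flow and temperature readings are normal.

Test the FRET strain for an arginine requirement off the chip before adjusting the illumination. Wash untagged, donor-only, acceptor-only and dual-labeled cells, including independent isolates. From OD 0.5, spot a tenfold series on rich agar, minimal agar, and minimal agar containing 1 mM arginine. Failure confined to the dual label on minimal agar, with rescue by arginine, points to the tag combination.

The usual FRET controls miss this because either tag alone can be tolerated. A contact map misses it too. Arg5,6 is cut in two, and the acceptor should remain on the reductase, sparing the kinase that Arg2 binds. Disturbance of a wider assembly is the suspected cause, although the evidence is only plate growth in one background.

If the defect is confirmed, move or replace a fluorophore and repeat the plates. Before recording again, count doublings in liquid minimal medium as log2(final OD / starting OD) and confirm that growth survives redilution, since early budding can run on reserves. Perfusing arginine restores division but suppresses the pathway being recorded. Requalify each mutant background, because a different pair may fail there.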